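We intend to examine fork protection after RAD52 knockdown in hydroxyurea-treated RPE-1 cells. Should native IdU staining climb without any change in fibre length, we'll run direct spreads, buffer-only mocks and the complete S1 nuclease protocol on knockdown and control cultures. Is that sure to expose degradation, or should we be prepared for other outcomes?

Native staining reports exposed nascent single-stranded DNA, whereas fibre length reports how far label extends, so one can rise while the other holds steady. The S1 protocol reveals MRE11-dependent shortening in hydroxyurea-stalled MRC5SV40 fibroblasts under chemical RAD52 inhibition, but that doesn't guarantee it for RPE-1 knockdown.

Harvest before double-strand breaks accumulate, and compare knockdown against control within each preparation. Shortening that requires S1 shows previously missed single-stranded DNA, so follow it up with 50 µM mirin in digested samples. Shortening introduced by mock treatment points to handling. Go ahead with all three arms before declaring protection.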